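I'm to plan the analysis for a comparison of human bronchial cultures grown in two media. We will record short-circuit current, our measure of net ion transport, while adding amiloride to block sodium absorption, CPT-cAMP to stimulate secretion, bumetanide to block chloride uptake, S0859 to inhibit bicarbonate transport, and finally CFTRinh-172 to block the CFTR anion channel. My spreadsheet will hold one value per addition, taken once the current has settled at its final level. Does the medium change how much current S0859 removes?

S0859 makes me pause, because in human bronchial cultures it nudges the current up briefly before bringing it down. That matters when someone fits a decay from the moment of addition. The curve then has to describe two opposing responses, and its time constant can be distorted.

What will I actually be using, though? Each value comes from a final, settled level, and the question concerns how much current is lost. By the time that reading is taken, the early rise is over, whatever carries it. None of my numbers will come from the period it affects.

So the ordinary calculation is right. For each culture, I'll take the steady current after bumetanide and subtract the steady current after S0859. That gives the absolute drop, which answers the question as asked. I'll express it per square centimetre of epithelium and keep track of the donor, so that cultures from the same person are paired across media.

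I'll set up the spreadsheet for those plateau differences and compare the two media directly.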